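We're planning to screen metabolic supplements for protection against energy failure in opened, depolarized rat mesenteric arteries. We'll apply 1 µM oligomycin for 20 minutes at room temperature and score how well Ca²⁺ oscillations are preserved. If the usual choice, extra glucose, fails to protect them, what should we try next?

Your screen assumes that an inhibitor causes only the deficit it's known for. Blocking one step also alters the steps feeding it, and those can reach the readout independently. In assays of autophagy, or cellular recycling, prolonged treatment with a breakdown blocker can change reporter spot counts even in mutants with no autophagy, possibly by disturbing something else.

Here, stalling ATP synthase leaves electrons backed up in the respiratory chain. Oligomycin can thus raise reactive oxygen species (ROS), which suppress oscillations in their own right. A supplement could maintain ATP perfectly and still fail your screen.

So test the model before trying another fuel, especially as labs disagree about this effect. Repeat vehicle and oligomycin with and without 10 µM MitoTEMPO, a mitochondrial antioxidant. Do the same with 1 µM CCCP, because matching inhibition by an uncoupler wouldn't prove energy failure. Measure both total ROS and superoxide. If the antioxidant preserves spikes despite oligomycin, your model is at least partly oxidative. If it doesn't, confirm that it prevented the ROS rise and that ATP actually falls before screening further.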